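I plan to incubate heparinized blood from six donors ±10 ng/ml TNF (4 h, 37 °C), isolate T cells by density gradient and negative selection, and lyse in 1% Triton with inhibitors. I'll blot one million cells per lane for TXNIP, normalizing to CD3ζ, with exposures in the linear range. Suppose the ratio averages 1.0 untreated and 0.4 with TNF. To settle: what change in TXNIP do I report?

Your TXNIP starts in T cells surrounded by other blood cells, so TNF could act on them directly or through their neighbours. Either counts as an effect of treating the blood. The protein then has to survive isolation, and because it turns over quickly, its level can drift while TNF is being washed away. Both arms go through the same steps, though, so shared drift would not create a 2.5-fold difference, and recovery after washout would tend to shrink it. Keep the processing times matched and short.

At lysis, 1% Triton releases cytosolic and much soluble nuclear protein, but anything tightly bound to chromatin or cytoskeleton is left behind if you clear the lysate. TXNIP can enter the nucleus, so redistribution could look like loss. To explain your result, however, TNF would have to move about 60% of the normally extractable TXNIP into an insoluble form. That is much less likely than reduced abundance of a short-lived, largely soluble protein. A single comparison with direct SDS lysis would check it if you want to claim total cellular content.

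The last step is division by CD3ζ, which can itself change with stimulation. It would have to rise 2.5-fold per cell to produce your ratio with TXNIP unchanged. Inflammatory stimulation generally lowers CD3ζ, mostly over longer periods, and that would make you underestimate the fall. Since you load one million cells per lane, a change that large would also be obvious in the raw CD3ζ bands.

Report an approximately 60% decrease in CD3ζ-normalised TXNIP, to 0.4 times the untreated level, in Triton lysates of T cells isolated after whole blood was exposed to 10 ng/ml TNF for 4 h, across six donors.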